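If changing one residue stops a process, must changing twenty stop it too? Take a receptor that an enzyme marks for removal from the cell surface. One substitution in its membrane helix can protect it, yet with the whole helix swapped for a monotonous run of valines, it is removed normally. Nobody knows how the substitution interferes.

So a small alteration can obstruct a system that would tolerate a sweeping one.

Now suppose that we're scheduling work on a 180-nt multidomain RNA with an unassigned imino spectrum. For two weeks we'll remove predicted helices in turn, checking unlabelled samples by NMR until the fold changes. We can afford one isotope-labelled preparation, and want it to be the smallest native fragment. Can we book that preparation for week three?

Our timetable lets one failed alteration speak for all the larger ones. The first misfolded fragment is like that protected receptor: the trouble may come from sequence that we don't need at all. In RNA, the culprit is probably a leftover strand making new pairs. Stop there, and we may spend our only labelled sample on a needlessly crowded spectrum. And we have no neatly bounded segment to swap, so our test has to be a series.

Remember that a shorter RNA can fold correctly where a longer one fails. The evidence is narrow, but even one terminal nucleotide can matter, with no warning from prediction or probing. So schedule three unlabelled rounds. Begin with a 10-nt ladder from both ends, scored for gained and lost imino peaks. Follow it with asymmetric cuts that go past the failures. Finish with single-nucleotide steps wherever adjacent fragments differ. Book the labelling for after the shortest clean candidate has matched the full-length NOESY.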